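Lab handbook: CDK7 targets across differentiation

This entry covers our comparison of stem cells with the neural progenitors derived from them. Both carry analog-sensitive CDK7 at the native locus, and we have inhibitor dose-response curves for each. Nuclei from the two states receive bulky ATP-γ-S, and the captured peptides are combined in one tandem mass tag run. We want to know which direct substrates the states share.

1. Introduce a tagged CDK7-AS construct into both knock-in cultures before collecting nuclei. Native amounts can give good inhibitor curves yet deposit too little label, and multiplexing cannot quantify product that never formed.
2. Immunoblot for CDK7 to establish that its level rose.
3. Pull down the tag and probe for cyclin H and MAT1, since the added subunit needs its partners.
4. Compare thiophosphate labeling with and without the construct, because the benefit is not established for every kinase. Drop the construct if native labeling is strong, specific and includes known targets.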